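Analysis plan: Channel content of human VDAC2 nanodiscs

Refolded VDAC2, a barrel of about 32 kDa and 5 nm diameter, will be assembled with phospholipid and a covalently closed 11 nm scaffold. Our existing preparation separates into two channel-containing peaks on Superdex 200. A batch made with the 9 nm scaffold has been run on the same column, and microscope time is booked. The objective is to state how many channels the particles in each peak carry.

Our working assignment will be one channel in the earlier peak and two in the later. Ranking by protein content would overlook the fixed perimeter: a second barrel adds 32 kDa but expels around 45 kDa of lipid, potentially compacting the disc. Overlap with the 9 nm batch will not establish occupancy, since pairs can migrate with singles held in a shorter belt.

As this behavior is not established across proteins, final assignments will come from counting barrels in cryo-EM class averages of each unmixed peak and of the 9 nm batch.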